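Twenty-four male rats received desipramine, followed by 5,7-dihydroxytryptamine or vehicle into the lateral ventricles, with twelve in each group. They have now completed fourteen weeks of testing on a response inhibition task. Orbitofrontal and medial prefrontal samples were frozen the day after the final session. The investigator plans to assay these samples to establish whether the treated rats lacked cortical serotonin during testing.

**1. Can tissue taken at fourteen weeks answer the question?**

Yes. Late tissue misleads when the drug is infused directly into cortex, because raphe cell bodies largely survive and serotonin returns, probably through axonal regrowth. Orbitofrontal levels can then be back to normal in about three months, so verification requires separate animals collected during the decisive task. These rats were infused through the ventricles. That route also damages cell bodies, and a loss of roughly four fifths or more can be expected to outlast testing. The investigator should use the frozen samples as planned.

**2. How should the verification be carried out?**

First, check that the groups are large enough. For 80% power at a two-sided alpha of 0.05, the number per group is approximately 16 × (SD/difference)² + 1. An assumed SD of 30 percentage points and a difference of 80 give 3.25, rounded up to four. Twelve is ample, although the laboratory should substitute its own variance.

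Second, measure serotonin, noradrenaline and dopamine in both regions, mixing treated and sham samples within assay runs.

Third, compare raw concentrations between groups for each region, for example with Welch's t test. Use the shams as the reference, since a ventricular infusion affects widespread areas of the treated brain.

Fourth, report each difference with its confidence interval, adding percent of sham for readability. Use the noradrenaline and dopamine comparisons to judge selectivity.

**3. What may the investigator conclude?**

A large, selective serotonin deficit would verify the lesion in the very animals that performed the task and support depletion throughout testing. It would not tie a behavioral change to one cortical region. If concentrations were close to sham, the investigator should check cannula placement, the infused solution and the assay, because full recovery is not expected with this route.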